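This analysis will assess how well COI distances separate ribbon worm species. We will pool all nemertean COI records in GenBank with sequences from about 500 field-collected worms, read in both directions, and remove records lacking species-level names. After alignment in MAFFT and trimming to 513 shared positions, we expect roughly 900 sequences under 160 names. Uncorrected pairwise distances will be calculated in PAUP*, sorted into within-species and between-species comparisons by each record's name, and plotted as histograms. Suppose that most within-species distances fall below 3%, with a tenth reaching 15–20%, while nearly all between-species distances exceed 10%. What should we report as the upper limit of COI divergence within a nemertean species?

A pairwise distance is classed as within-species solely because two records carry the same name. The histogram therefore reflects the accuracy of the naming as well as the variation in COI. GenBank names are supplied by submitters and are generally not verified. Ribbon worms also have few reliable external characters, so misidentifications are easy and one name often covers several cryptic species. Removing records without species-level names addresses neither problem.

We will therefore not report 20% as the upper limit. The comparisons at 15–20% form a separate group lying squarely in the between-species range, just as expected if different species share a name. Their frequency is little reassurance, because one wrong record in a set of twenty produces nineteen large distances, a tenth of that set's 190 comparisons. Bidirectional sequencing protects against base-calling errors, but cannot correct an identification.

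We will trace every large within-name distance to its records and locate them on a COI tree. A sequence nested within another named species will suggest misidentification or contamination, while several tight, deeply separated clusters under one name will suggest a species complex. We will translate sequences to look for stop codons and frameshifts indicating pseudogenes, and examine vouchers, localities and nuclear markers where available. Unusually small between-species distances will receive the same scrutiny, since they may reflect synonyms or wrong labels.

Histograms will be shown before and after this review, with every change listed. Reassignments will need evidence independent of COI, because splitting species by distance alone would manufacture the gap we are testing.

We will report that divergence within species is typically below about 3%, and that the 15–20% values probably represent different species under shared names. The 3% figure will be a provisional guide, with any observed maximum drawn only from independently supported species.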